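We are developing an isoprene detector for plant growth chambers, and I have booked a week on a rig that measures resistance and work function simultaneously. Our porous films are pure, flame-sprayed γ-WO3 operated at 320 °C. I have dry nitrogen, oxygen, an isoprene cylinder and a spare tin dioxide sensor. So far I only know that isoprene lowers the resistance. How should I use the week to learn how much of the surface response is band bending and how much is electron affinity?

The standard procedure varies oxygen in dry nitrogen, treats the result as pure band bending, and assigns any analyte departure to affinity. On your material, that reference may not exist. Resistance R and work function φ can be related non-monotonically even in dry gas, possibly because oxygen adsorbs as molecules that alter surface dipoles without a matching resistance change. A forced line would yield affinity shifts whose size and sign depend on which points you included. The evidence is limited and the mechanism unproven, so test your own films.

1. Mount the tin dioxide sensor and confirm that the rig shows its classical linear relation between ln R and φ.

2. Step your WO3 through 0–20% oxygen and back at 320 °C. Repeat this for any other phase or composition you try.

3. Plot R and φ separately against oxygen concentration. Accept a reference only if both rise reversibly and ln R is linear in φ. This decision matters most. If the series fails, report it without a fit.

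4. Hold oxygen constant using dry air, and step isoprene from below 1 ppm to tens of ppm. This series can be log-linear even when the oxygen series fails.

5. Fit it separately to ln(R/R_air) = Δφ/(mkT), with kT = 51 meV. Without an oxygen reference, this slope is your better guide to transduction. A line with m near one is consistent with depletion-controlled transport, though it may conceal a proportional dipole term. If m is far below one, band bending alone is probably insufficient. Check the probe's noise floor and seek spectroscopic support before invoking affinity or subsurface states.

6. Calculate the affinity change, Δχ = Δφ − m_ref·kT·ln(R/R_air), only with an independently validated m_ref and an unchanged bulk. Otherwise, give a range over plausible slopes. Each error of 0.1 in m_ref moves the answer by roughly 12 meV per resistance decade.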